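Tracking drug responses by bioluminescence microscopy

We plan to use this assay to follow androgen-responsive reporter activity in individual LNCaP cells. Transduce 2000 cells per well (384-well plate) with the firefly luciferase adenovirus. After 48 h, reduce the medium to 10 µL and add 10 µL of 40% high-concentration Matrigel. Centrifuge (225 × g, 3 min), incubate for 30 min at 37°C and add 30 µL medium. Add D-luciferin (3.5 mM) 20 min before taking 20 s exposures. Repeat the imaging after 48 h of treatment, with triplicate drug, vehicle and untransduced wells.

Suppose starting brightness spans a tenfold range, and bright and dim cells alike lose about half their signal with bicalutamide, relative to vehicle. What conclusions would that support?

Let's write each cell's brightness as the product of its reporter copies, its androgen-driven transcription per copy, and its ability to turn luciferase into light. Adenovirus delivers different numbers of genomes to different cells, so we could easily get a tenfold range with no difference in receptor activity. That limits what starting brightness means. When we divide each cell's second reading by its first, though, its initial dose of reporter largely cancels, and the vehicle wells account for shared changes such as continuing expression or dilution by division.

Next, we can ask whether the measurement could manufacture a uniform halving. Luciferin at 3.5 mM is generous, and 20 minutes should allow useful penetration of this thin, dilute gel. Any shortfall would be shared with vehicle wells imaged on the same schedule. A background floor would make dim cells appear to respond less, and detector saturation would do the same to bright cells. Equal fractional losses across the range argue against either being important.

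Could bicalutamide simply make the cells less able to glow? We would need roughly a halving of general expression or light production in surviving cells. At ordinary antagonist doses, receptor inhibition is much more likely, and bicalutamide remains an antagonist of the mutant receptor in LNCaP. A constitutive luciferase control would confirm that specificity.

So we can conclude that bicalutamide reduces androgen-responsive reporter output by about half, and that the fractional response is largely independent of starting brightness. This supports broadly shared partial inhibition among the cells tracked, with no sign that either bright or dim cells are preferentially resistant. We should not read the tenfold range as a tenfold range of receptor activity, or take the result to exclude rare resistant cells or demonstrate an effect on growth.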